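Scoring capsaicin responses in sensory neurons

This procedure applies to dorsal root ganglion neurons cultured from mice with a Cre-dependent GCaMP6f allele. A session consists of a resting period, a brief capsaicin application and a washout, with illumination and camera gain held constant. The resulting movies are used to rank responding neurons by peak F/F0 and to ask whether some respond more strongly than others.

1. Before ranking anything, subtract cell-free background and plot each neuron's peak ratio against its F0. Normalization removes expression differences only when resting indicator signal (G) far exceeds autofluorescence (A). For a true fold change R, you measure 1 + (R − 1) × G/(G + A), so faint neurons can read several times too low.
2. Examine the low scorers' rise times, half-widths, noise and bleaching, since these help separate causes. Faint, noisy, bleaching neurons with normal timing probably contain little indicator. Bright ones may have raised resting calcium. Changed timing or comparable baselines call for physiological follow-up.
3. Verify expression by GFP staining and estimate A in reporter-negative neurons. Even Rosa26 reporters can label unevenly, and ionomycin-derived F0/Fmax also contains A.
4. If ratios track dimness, tabulate counts, amplitudes and kinetics by brightness group. A combined ranking could mistake poor labeling for low calcium entry.
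5. Inspect labeling in several animals. This precaution comes from limited observations in TH-Cre chromaffin cells, with an unconfirmed mechanism, so its importance in ganglia needs checking.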